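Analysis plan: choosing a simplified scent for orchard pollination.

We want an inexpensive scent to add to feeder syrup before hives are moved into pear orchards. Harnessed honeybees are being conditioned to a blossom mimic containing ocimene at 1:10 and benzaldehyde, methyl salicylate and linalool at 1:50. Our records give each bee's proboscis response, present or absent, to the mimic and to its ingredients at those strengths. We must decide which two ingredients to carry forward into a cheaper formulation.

Each recorded extension arises when memory and stimulus intensity together are enough to trigger the reflex. Concentrated ingredients can pass that point despite being barely learnt, so selecting from our present records could mean choosing on noise.

We will base the shortlist on responses at 1:500, a tenth of the lowest training concentration. Because this margin has little evidence behind it, a pilot will check it. We will dilute more if all ingredients equal the mimic, and less if none draws responses. Separate bees must learn and discriminate all four at the chosen level.

At least 30 newly trained bees will receive each ingredient unrewarded at 1:500, 1:50 and finally 1:10, in random order within levels, with short rewarded mimic trials in between. Among bees still responding to the mimic, we will apply Cochran's Q and twelve McNemar comparisons against it at 0.05/12, reporting proportions and exclusions.

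The two ingredients that best sustain responding at the lowest level become our candidates. Rankings belong to the original blend, so we will then check that bees trained on the pair respond to the full mimic.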